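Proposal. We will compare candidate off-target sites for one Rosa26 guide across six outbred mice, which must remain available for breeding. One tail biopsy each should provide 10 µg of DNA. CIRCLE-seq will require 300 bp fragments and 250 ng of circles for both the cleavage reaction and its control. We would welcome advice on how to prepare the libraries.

Review. You specify the size of an intermediate but leave open how it is made. Products that look identical by size can behave differently in later chemistry, so an apparently minor choice can govern the final yield.

If you default to sonication, expect about 100 ng of circles per mouse at the nominal rate, and possibly far less. Poorly ligating ends are the suspected reason. The project would then seem to require more tissue than these animals can spare.

Please specify enzymatic fragmentation before considering further sampling, since much of that loss may be avoidable. On limited evidence, 3.5–4 µg can supply one reaction. Elute without EDTA, and calibrate a kit such as KAPA HyperPlus to 300 bp with a time course on similarly extracted spare DNA. Include a pilot taken through adapter ligation, circularization and removal of linear DNA. You need 500 ng from 10 µg, so make additional tissue conditional on pilot recovery falling below 5%.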